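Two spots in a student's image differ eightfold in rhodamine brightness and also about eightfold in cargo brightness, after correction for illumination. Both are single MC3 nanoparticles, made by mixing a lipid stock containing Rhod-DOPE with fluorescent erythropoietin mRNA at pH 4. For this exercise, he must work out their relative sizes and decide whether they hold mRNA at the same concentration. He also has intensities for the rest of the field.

The usual approach takes radius as the square root of rhodamine brightness, but that assumes the dye stays in the shell, which is unlikely here.

**1. How different are the radii?**

They differ by 8^(1/3), or twofold. Premixed Rhod-DOPE scales with volume in such particles, probably because its negative charge draws it inside with protonated MC3 during assembly. The square root would wrongly give 2.8-fold.

**2. Is the larger particle less densely loaded?**

No. The cargo/dye ratio changes by (r₂/r₁)^(a−b), where a and b are the size exponents of cargo and dye. With both near 3, equal concentrations give equal ratios. Only an area label, such as a fluorescent PEG-lipid, would make the ratio double.

**3. How can he check this interpretation?**

He should plot log rhodamine against log cargo for all cargo-containing spots. Given uniform loading, a slope of 1 supports volume scaling, while a labelled PEG-lipid batch should give 2/3. This tests the scaling only. The electrostatic cause is unproven, and other ionizable lipids need their own check.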